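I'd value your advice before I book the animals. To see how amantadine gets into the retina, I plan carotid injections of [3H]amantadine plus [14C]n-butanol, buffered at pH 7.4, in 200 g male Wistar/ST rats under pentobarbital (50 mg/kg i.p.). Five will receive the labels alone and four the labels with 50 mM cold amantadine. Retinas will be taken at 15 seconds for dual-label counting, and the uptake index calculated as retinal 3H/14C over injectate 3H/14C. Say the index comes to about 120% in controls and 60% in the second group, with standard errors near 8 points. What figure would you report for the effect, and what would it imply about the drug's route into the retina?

The carotid uptake index was developed for brain, and it relies on a tight barrier, a brief bolus and a freely diffusing reference. Retina meets those requirements reasonably well, and butanol largely corrects for differences in delivery. However, retina is supplied across both its capillary endothelium and the pigment epithelium, so your measurement cannot say which barrier was crossed.

The other concern is whether 50 mM of anything would alter uptake. Amantadine hydrochloride adds roughly 100 mOsm, whereas osmotic barrier opening generally takes well over 1,000 mOsm and a longer exposure. Opening or membrane damage would also tend to increase tracer entry. To halve the ratio, a flow change would have to affect amantadine and butanol very differently, which is unlikely with both well extracted. Amantadine is a weak base and could reduce its own lysosomal trapping, but a 15-second measurement mainly reflects entry. Just adjust the injectate to pH 7.4 after adding the drug.

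I would report a 50% reduction in the retinal uptake index, from 120% to 60%. That is 60 percentage points, with a standard error near 11 and a rough 95% interval of 33 to 87 points. A control value above 100% is legitimate because it is relative to butanol. The result supports a saturable, probably carrier-mediated route from blood to retina, accounting for roughly half or more of the uptake. The remainder could be diffusion or incompletely inhibited transport, and the carrier's identity remains open. The design is reasonable for that conclusion.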